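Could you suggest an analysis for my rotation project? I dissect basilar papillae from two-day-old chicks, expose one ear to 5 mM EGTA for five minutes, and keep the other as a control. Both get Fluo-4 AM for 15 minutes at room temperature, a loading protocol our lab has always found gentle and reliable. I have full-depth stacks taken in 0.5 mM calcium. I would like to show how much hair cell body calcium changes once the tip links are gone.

Your result will depend mostly on how high in the cell you measure. Even brief, cool loading leaves bright specks under the cuticular plate, apparently dye caught in organelles, and these persist without tip links. If they supply half your control signal, a real 50% decrease will look like 25%.

First, make sure the somata are unsaturated, and reslice so that you see each cell lengthwise. Trace intensity from bundle to base in several cells from both ears to locate the specks.

Next, draw a box covering the bottom half of the soma, ending just within the basal membrane. If specks intrude, move its top down by the same rule in both ears. Skip cells that are extruding or have splayed bundles, but keep those that are merely dim.

Finally, divide each box's mean intensity by the average from that bird's control ear. Expect roughly half of control fluorescence, which is not a calibrated concentration. Because trapping is inferred from appearance and unresponsiveness, show the traces alongside your ratio.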